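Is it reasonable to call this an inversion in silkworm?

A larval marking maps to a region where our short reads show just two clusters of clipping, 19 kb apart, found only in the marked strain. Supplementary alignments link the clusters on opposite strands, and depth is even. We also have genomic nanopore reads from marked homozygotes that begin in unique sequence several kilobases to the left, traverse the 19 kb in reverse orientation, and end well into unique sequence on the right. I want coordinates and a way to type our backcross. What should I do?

The standard approach is to treat the clusters as breakpoints and join them, and its weakness is that short reads can be clipped at a place where nothing has happened. If carriers have DNA that the reference lacks, those reads may align to a small repeat elsewhere and imitate a junction.

Your nanopore reads remove that worry. Single molecules, anchored in unique DNA at both ends, pass through both sites and show the reversed segment between them. That explains both clusters, so call the inversion in the ordinary way.

1. Run a structural variant caller on the long-read alignments, and look over the supporting reads to make sure that the record describes what you saw.

2. Make a consensus of each junction and use the split short reads to settle the exact bases. Note any microhomology or small gain or loss. If identical bases make the position ambiguous, give a range.

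3. Report a 19 kb inversion, stating the assembly version, both coordinates and the read support.

4. Compare the coordinates with the gene annotation. Look for a transcript interrupted at either end, and for possible regulatory sequence that has been moved relative to a nearby gene.

5. Design a PCR assay with one common primer outside a breakpoint and two inside the segment, arranged so that one faces the common primer in each orientation. Keep both products short but different in size. Try it on each parental strain and on an F1.

6. Type the backcross and test whether the inversion segregates with the marking. If you have other markers in the region, include inversion genotype as a covariate and see whether any association remains.

Cosegregation will make the inversion a good candidate, although a tightly linked mutation would travel with it too. You can state its structure now, and leave the claim that it causes the marking until you have functional evidence.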